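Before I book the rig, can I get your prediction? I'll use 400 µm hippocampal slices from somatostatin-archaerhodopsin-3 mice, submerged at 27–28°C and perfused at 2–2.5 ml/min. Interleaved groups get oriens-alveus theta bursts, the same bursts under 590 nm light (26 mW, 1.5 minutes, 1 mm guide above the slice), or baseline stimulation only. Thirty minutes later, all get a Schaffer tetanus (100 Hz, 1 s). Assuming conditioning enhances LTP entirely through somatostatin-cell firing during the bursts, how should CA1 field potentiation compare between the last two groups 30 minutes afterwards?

I first ask whether silencing, which is easiest in well-lit single cells, carries over to a 400 µm slice. Your guide delivers roughly 33 mW/mm² at its face. Even after spreading and scattering, amber light should drive archaerhodopsin substantially through the healthy tissue. Strong bursts could force occasional spikes, but preserving the enhancement would probably take considerable escape. A few cell-attached recordings would check that.

The method also relies on illumination leaving nothing behind. Ninety seconds of light can warm tissue, and sustained proton pumping can shift pH, alter spontaneous release and produce rebound firing. Here, though, the slice is submerged, perfused and cool, so I'd roughly estimate warming at a degree or so, dissipating quickly. The pH changes should recover within minutes, and a brief rebound is a poor substitute for patterned conditioning. To change the comparison, these effects would have to persist until the tetanus 30 minutes later, which seems unlikely.

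I expect the bursts-plus-light and baseline-only groups to show about the same potentiation, both below the group conditioned without light. Ordinary Schaffer LTP should remain, because the interneurons are working again by the tetanus and only the conditioning enhancement has been removed.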